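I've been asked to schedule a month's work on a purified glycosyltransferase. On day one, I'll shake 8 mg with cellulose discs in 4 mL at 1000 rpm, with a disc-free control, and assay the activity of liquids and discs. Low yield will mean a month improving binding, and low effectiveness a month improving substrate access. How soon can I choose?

The choice hangs on a subtraction whose whole result is assigned to one fate. Such a figure comes out too large whenever other fates register identically, especially if the intended one is minor. I'm reminded of antibody tests for the blood protein ANGPTL3, which overstate its active three-chain form by counting lone chains too.

In my subtraction, dead enzyme in the liquid looks just like enzyme on a disc. Yield could read twice its true value and effectiveness half, sending me after substrate access when binding is the weakness.

Shaking with these carriers can inactivate dissolved enzyme while the disc-free control stays fully active, so the decision must wait for a protein balance. On day one I'll also measure protein in the starting solution and in supernatant plus rinses, blanked against disc-shaken buffer, and look for precipitate. Missing milligrams over starting milligrams gives yield. Disc activity, divided by the product of missing milligrams and starting specific activity, gives effectiveness. I'll choose once I have both.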